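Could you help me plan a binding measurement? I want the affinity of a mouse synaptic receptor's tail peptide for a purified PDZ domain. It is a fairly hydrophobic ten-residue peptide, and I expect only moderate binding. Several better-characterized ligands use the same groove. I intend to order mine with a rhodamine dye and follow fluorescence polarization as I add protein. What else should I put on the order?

Add your peptide without dye, a nonbinding control, and a labeled ligand for the same groove, preferably a tighter one known to dissolve with its dye attached. Your own peptide need not supply the fluorescence. Weak tracers demand much more protein, and experience at the bench is that a label can make a soluble peptide insoluble.

When your rhodamine conjugate arrives, compare fluorescence before and after spinning it in assay buffer. Keep it if it stays dissolved, saturates with the protein you can afford, and is displaced by the plain peptide.

Otherwise, use the other ligand at 0.1 µM and titrate the domain to determine its Kd. Fix the protein at half-maximal binding, about 0.4 µM for a Kd near 0.4 µM, and add 0 to 40 µM of your unlabeled peptide.

The evidence for this arrangement comes from yeast kinetochore proteins, so validate your pair. Your peptide must give a sigmoidal drop while the nonbinder gives none. Then fit a competition model for an approximate affinity, and include your peptide as the positive control from then on.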